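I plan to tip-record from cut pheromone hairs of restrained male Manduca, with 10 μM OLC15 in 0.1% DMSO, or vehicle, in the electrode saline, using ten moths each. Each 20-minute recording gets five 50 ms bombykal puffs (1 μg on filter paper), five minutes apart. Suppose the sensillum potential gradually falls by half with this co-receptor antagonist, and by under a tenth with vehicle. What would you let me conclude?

My first thought is that a cut hair can run down on its own. Electrode saline exchanges with the sensillum lymph, DMSO reaches the dendrites, and repeated pheromone puffs can cause adaptation, all of which could resemble a slowly developing block. To explain this result, though, they would have to remove about half the response. The vehicle hairs get the same cut, solvent and puffs, and lose under a tenth. That fits with brief stimuli spaced five minutes apart, which should allow substantial recovery. I would therefore dismiss rundown as the explanation. A gradual onset is also what I would expect from a compound diffusing down the hair from the electrode.

Next I wonder whether OLC15 could be acting somewhere other than the co-receptor, Orco. The sensillum potential depends on both the dendritic conductance and the transepithelial potential maintained by the supporting cells, so a loss of driving force could shrink it. That would need a large, drug-specific disturbance, and nothing described suggests one at 10 μM. You can check the standing potential in the same recordings. Orco is the likeliest target, although one antagonist at one concentration cannot establish selectivity.

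I would let you conclude that OLC15 reduces the bombykal-evoked sensillum potential well beyond the decline caused by the preparation, supporting a contribution of Orco to the normal response. Relative to vehicle, the reduction is roughly 45 to 50 percent. I would stop short of saying that Orco carries half the transduction current, or that the remainder is Orco-independent, because the concentration at the dendrite is unknown and the block may be incomplete. The experiment also leaves open whether Orco carries the primary pheromone current or sets the neuron's responsiveness.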